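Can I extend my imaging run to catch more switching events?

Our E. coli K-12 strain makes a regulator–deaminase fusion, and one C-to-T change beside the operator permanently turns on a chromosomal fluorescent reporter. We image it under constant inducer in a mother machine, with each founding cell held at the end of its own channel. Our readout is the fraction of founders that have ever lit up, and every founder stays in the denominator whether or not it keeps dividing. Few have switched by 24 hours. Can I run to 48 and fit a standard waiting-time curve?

An edited fraction measured in a shared culture depends on how many offspring each cell contributes as well as on how quickly edits occur. That is why bulk measurements with these fusions can peak around a day and then slip downward: the edited lineages are probably being outgrown. In a passaged flask, you would need to find the best harvest time.

You, however, count each original founder exactly once. A founder that switches and then grows slowly keeps its place in your tally, and a vigorous neighbor gains no extra weight. Competition has no way to reduce that fraction.

So go ahead with 48 hours and the usual analysis. Record each founder's first switching time and plot the cumulative fraction. If the switching rate is roughly constant, fit F(t) = 1 − exp(−kt), allowing a delay for induction and fluorophore maturation. Inspect the residuals as you normally would, since aging or arrested cells may switch less often and flatten the tail. The longer run can only maintain or increase your count of events.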